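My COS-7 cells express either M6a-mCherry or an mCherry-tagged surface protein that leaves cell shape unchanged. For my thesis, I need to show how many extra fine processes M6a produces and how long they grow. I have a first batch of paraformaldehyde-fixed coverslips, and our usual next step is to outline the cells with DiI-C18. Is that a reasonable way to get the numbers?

Accepted answer: Skip DiI and trace mCherry, since you already have a matched membrane control. Besides overlapping mCherry spectrally, DiI can leave thin M6a tubules partly unfilled, making that group's processes seem fewer and shorter despite equal treatment. If you want a common stain, NBD-C6-sphingomyelin suits your red constructs and labels farther toward the tips. That advantage is only qualitatively established, so confirm it against mCherry.

Before trusting those coverslips, count and measure mCherry-labeled processes in both groups alive, then fixed. Paraformaldehyde can destroy or shorten them, and a decline in either measurement means you should work live.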